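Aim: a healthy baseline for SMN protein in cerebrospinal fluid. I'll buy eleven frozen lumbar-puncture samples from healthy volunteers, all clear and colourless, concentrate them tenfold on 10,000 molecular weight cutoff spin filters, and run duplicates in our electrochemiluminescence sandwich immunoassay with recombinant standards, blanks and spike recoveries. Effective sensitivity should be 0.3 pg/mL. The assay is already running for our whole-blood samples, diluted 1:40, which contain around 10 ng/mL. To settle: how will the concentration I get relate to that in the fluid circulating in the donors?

SMN is an intracellular protein, so little should be free in healthy cerebrospinal fluid. Blood is a far richer source, and the needle can introduce some during collection.

Taking whole blood as 10 ng/mL, the 0.3 pg/mL detection limit equals one part blood in about 33,000. That is roughly 150 red cells per microlitre, with their accompanying platelets and leukocytes. Fluid generally looks clear until it holds several hundred red cells per microlitre or more, and such traces are common after lumbar puncture. A colourless sample could therefore carry roughly 1 pg/mL of blood-derived SMN, several times the detection limit. Native SMN would need to be around 10 pg/mL to make this minor, which is unlikely.

Prompt centrifugation before freezing would remove most of that contribution, but purchased samples may not have been spun. Freezing then lyses the cells, releasing SMN that later centrifugation cannot remove. The filter retains this roughly 38 kDa-running protein regardless of origin, and the antibodies detect both sources alike. Blanks and spike recoveries would look fine.

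Some SMN will also be lost to storage, tube walls and the membrane, perhaps tens of percent. Spikes added before concentration can estimate the filtration loss, but there is no reason for it to balance contamination that varies between punctures.

Any detectable concentration will therefore probably overestimate the circulating level and may be mostly blood-derived, while the cleanest samples may fall below detection. Obtain the collection cell counts and processing records, and prefer later collection tubes spun before freezing. Measure haemoglobin sensitively in each unconcentrated sample: roughly 4 to 5 µg/mL corresponds to enough blood to supply 0.3 pg/mL SMN. If SMN tracks haemoglobin, report the baseline as a recovery-corrected upper limit from the cleanest samples.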